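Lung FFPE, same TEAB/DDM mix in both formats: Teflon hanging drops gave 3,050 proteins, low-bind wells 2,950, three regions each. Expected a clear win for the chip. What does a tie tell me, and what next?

It tells you that both formats work, and that the chip probably has no large advantage with this buffer and input. A 3% gap with three regions each is well within ordinary variation for lung, where equal areas can contain very different amounts of tissue.

The likeliest explanation is that the shared mix favours the wells. There, DDM and low-bind plastic already prevent much of the adsorption that the chip is meant to avoid. On Teflon, DDM can cost identifications, perhaps partly by lowering the surface tension that holds the drop. Alternatively, your LC-MS method may be limiting depth, so that better recovery adds few identifications.

Your existing data can help separate these. Compare precursor counts and unnormalised intensities of shared peptides, with match between runs off, since it evens out differences. Similar intensities suggest similar recovery, while consistently higher chip intensities suggest a gain that protein counts are hiding.

The DDM penalty varies between labs, so check it next. Compare drops of 25 mM TEAB with and without DDM against your current wells, using five or six sets matched across adjacent sections. Keep volume, heating and enzyme the same, match on tissue area excluding airspace, and randomise the run order. If recovery is still similar at your normal sample size, I'd use the wells and get on with the study, as they are easier to seal and automate. If you need smaller regions, also compare at about a fifth of your current area. Surface losses matter most at low input, so that is where the chip should win if it is going to.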